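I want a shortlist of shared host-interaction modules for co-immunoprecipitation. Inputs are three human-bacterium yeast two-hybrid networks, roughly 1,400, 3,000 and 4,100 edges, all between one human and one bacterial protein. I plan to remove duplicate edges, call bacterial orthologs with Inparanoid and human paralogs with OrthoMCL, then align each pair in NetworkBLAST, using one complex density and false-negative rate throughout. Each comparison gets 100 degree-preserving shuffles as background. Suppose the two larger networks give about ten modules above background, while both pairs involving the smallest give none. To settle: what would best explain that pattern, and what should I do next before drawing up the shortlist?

A shared module requires several connected interactions to have been detected in both screens, with matching proteins on each side. Two-hybrid screens recover only a small fraction of true interactions, so this requirement is demanding. Other things being equal, the number of matched edges scales with the product of network sizes. That product is about 12 million for the larger pair, against 4.2 and 5.7 million for the others. If a module needs three or four matched edges, a rough estimate is that ten modules would fall to one or fewer. Fewer bacterial orthologs in the smallest network would lower the yield further.

The chosen density and false-negative rate could also create or hide modules, since both affect scores. However, the same settings apply to every comparison and its shuffles, which largely guards against manufactured significance. They may move borderline modules across the threshold, but cannot supply matched edges that were never detected. They are therefore a less likely explanation than coverage. The shuffles should retain the human-to-bacterium structure of every edge so that the background remains comparable.

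The pattern is best explained by sparse sampling of the smallest network, and gives no good evidence that this bacterium engages the host differently. The next step is to count ortholog pairs and matched edges for each comparison, then repeatedly thin each larger network to about 1,400 edges and realign it against the other. If the modules mostly vanish, size is sufficient to explain the zeros. If they persist, ortholog and bait coverage should be examined before invoking biology. The shortlist can then come from the roughly ten modules, favouring those with several directly matched edges that do not depend on one promiscuous protein or an expanded paralog family. The third species should be recorded as unresolved, with any orthologs included in the co-immunoprecipitations.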